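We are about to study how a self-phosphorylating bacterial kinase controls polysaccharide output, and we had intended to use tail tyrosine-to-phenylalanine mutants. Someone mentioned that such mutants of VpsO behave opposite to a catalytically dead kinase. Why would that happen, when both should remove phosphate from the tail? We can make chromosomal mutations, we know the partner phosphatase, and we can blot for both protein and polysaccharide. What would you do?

The effect is established, but its cause is not settled. In at least one Vibrio cholerae strain, replacing a particular four of VpsO's six tail tyrosines cuts output roughly 25-fold, while the dead kinase raises it. Phosphorylation is inhibitory overall: losing the phosphatase increases phosphorylation and lowers output, and the dead kinase overrides the colony defect of the phosphatase deletion.

The substitutions probably weaken the kinase oligomer, as phosphorylation does. Phenylalanine might imitate phosphotyrosine by removing a hydroxyl contact between subunits, but nobody has shown that. The changes could also just damage a tail function that production needs. This plan works under either explanation.

1. Keep all tyrosines and assemble four strains: the parent, a Walker A lysine-to-alanine kinase, a phosphatase deletion, and the dead kinase combined with that deletion. Avoid substituting a kinase deletion, which for VpsO nearly eliminates output.

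2. Grow at least three independent cultures of each, along with your phenylalanine mutant.

3. Immunoblot spotted dilutions of the polysaccharide. Colony appearance can conceal a rise, and biofilm competition can conceal a fall.

4. Blot for kinase protein and phosphotyrosine, because the mutations can alter abundance too. Confirm that the double mutant loses the phosphorylation seen in the phosphatase mutant. With phosphatase present, even the parent may give no signal.

5. Read the direction. Lower output without phosphatase, higher output with dead kinase, and a double mutant resembling the dead kinase indicate inhibition. This will not tell you which tyrosines matter.

6. Test your substitution, since the reversal has not been demonstrated beyond this kinase and species. Accept it provisionally only if it moves output the same way as the dead kinase and protein loss cannot account for the shift.

Build the four intact-tyrosine strains first, and base your conclusion on them.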